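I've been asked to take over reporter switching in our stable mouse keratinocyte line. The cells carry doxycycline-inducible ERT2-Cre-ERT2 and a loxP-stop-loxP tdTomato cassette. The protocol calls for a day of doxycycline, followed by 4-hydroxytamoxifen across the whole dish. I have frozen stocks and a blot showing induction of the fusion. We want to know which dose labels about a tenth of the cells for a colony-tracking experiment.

Red cells will arise when Cre reaches the nucleus and excises the stop cassette, so I need to think about how it gets there. An anchor at each end gives me pause when release depends on light. In stable, inducible cells, Cre flanked by PhoCl and ERT2 can photoconvert without recombining, perhaps because both tethers must break. For that job I would put a single PhoCl and both anchors after full-length Cre.

Our fusion, though, has no PhoCl and is activated by 4-hydroxytamoxifen. The ligand binds ERT2 and the protein enters the nucleus intact. Nothing has to be cleaved, and ERT2 at both ends is an established way to keep this drug-controlled switch quiet. I'll use the line as it is.

I'll hold doxycycline constant and run a 4-hydroxytamoxifen dilution series with a fixed exposure time, alongside vehicle, doxycycline-only and ligand-only wells. Once tdTomato has had several days to accumulate, I'll count positive cells by flow cytometry. Then I'll take the dose nearest ten percent, check that background is well below that, and confirm it in a fresh culture.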